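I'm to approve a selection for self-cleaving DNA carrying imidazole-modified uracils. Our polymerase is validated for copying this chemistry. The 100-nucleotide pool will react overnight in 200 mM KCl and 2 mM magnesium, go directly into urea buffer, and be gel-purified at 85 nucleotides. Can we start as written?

Poor copying is the obvious worry, but the validation covers that.

What bothers me is identifying a product by one coordinate, since whatever shares it gets counted too. In magnetic resonance spectra of mouse lumbar cord, the peak conventionally called myo-inositol is probably mostly glycine. My band could likewise include uncut strands that run fast, so I'd overrate the pool and enrich non-catalysts.

In ordinary DNA, carried-over salt lets some guanine-rich strands fold within minutes of cooling and migrate with the product despite urea. With modified uracils I can only suspect this, but the guanines are unchanged. I'll add 4 mM EDTA, ethanol-precipitate, wash with 70% ethanol, and dissolve in salt-free urea buffer with EDTA. Five minutes at 90 °C comes next, then immediate loading. Before believing any growing band, I'll elute it, reheat it without salt and rerun it. True product should stay at 85.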